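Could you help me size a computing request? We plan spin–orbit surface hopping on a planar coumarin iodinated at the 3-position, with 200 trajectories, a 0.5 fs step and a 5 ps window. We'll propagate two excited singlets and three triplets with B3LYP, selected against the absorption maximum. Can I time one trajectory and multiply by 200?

Your cost depends on a method and a state count chosen from the bottom of the spectrum. When low states interact weakly, they can borrow their coupling from much higher ones, whose errors a fit to absorption never tests.

In core-iodinated BODIPY, the ππ* states barely couple to each other. Their strong partners are high iodine lone-pair charge-transfer states (nπ*), which B3LYP places over 1 eV too low. I suspect the same of your coumarin, so you could be pricing a run that omits those states or overmixes them.

Benchmark them before requesting time. Compute roughly ten singlets and ten triplets with ADC(2), adding more until the iodine nπ* and C–I σ* states appear. Don't mistake the carbonyl's lone pair for iodine's. Try hybrids with about 50% exact exchange, and reject any functional that puts these states far too low. Then time a trajectory that includes all the strongly coupled states, and multiply that.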